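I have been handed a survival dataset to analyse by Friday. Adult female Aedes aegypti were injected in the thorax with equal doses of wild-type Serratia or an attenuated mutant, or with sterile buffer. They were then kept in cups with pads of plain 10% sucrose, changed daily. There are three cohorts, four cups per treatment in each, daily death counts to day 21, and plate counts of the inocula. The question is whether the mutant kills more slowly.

My first thought is whether the groups differed in what they could drink. When a dense bacterial suspension in sugar is the only liquid, mortality includes the effect of going without clean water, and that can make a weak strain look much more harmful. Such an experiment needs a separate water feeder, with matched cups lacking it for comparison.

Here the bacteria went in by needle, and every cup had fresh, plain sucrose. That doubles as clean water for infected and control mosquitoes alike. I have no reason to ask for extra water groups, and the ordinary analysis will do.

1. I will check the inoculum counts to confirm that both strains were delivered at comparable doses in each cohort.
2. I will make one row per mosquito, recording treatment, cup, cohort, last day observed and whether she died. Escapes are censored when lost, and survivors at day 21.
3. I will inspect the buffer group for deaths from injection injury. Any exclusion rule set beforehand will apply equally to all treatments.
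4. I will draw Kaplan-Meier curves for each treatment, looking at the cohorts individually before combining them. I will give median survival with confidence intervals, or write "not reached" if a curve stays above one half.
5. I will fit a Cox model with treatment as the predictor, stratified by cohort, with a random effect for cup because cupmates share conditions.
6. I will check proportional hazards. If that assumption clearly fails, I will compare restricted mean survival through day 21, resampling whole cups for the intervals.
7. I will report the mutant against the wild type, and each against buffer.

If the mutant's hazard ratio against the wild type and its confidence interval lie below one, I will conclude that it kills more slowly after injection.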